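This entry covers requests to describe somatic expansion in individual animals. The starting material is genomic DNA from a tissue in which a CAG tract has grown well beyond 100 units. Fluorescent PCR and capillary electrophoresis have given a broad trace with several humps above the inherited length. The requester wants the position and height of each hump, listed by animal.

1. Run at least three to five independent PCRs per animal, as a starting point. Even with 10,000 genomes added, humps shift and change height between reactions, possibly because few templates amplify.
2. Give each product its own capillary run. Reinjecting one product measures only instrument noise.
3. Normalize traces to total area, fit Gaussians and match them across reactions, so that you compare like with like.
4. Report each peak's mean position and height, their standard deviations and its detection count. Flag inconsistent peaks, since they may be chance bumps.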